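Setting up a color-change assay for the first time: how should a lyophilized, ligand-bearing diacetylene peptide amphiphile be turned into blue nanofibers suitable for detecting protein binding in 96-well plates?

Let the fibers assemble fully in the dark, then polymerize them briefly at 254 nm. These are reasonable starting conditions.

1. Dissolve the powder at 1 mM in water, using a little NaOH to bring acidic peptides to pH 7, or HCl to dissolve basic ones. If it's stubborn, dissolve it in HFIP in a hood and dry to a film first.
2. If you have a matching amphiphile without the ligand, mix them at the HFIP stage, trying 10, 25 and 50 mol% ligand to relieve crowding.
3. Warm the aqueous solution to 60 to 70 °C for 15 minutes, cool slowly and refrigerate overnight.
4. Irradiate a shallow, uncovered layer on ice in 15 to 30 second steps. Stop before absorbance near 640 nm plateaus or the 540 nm band takes over. If it stays pale, reassemble aliquots at pH 5, 7 and 9, or with added salt, and pick the bluest. Reducing charge repulsion can help assembly, but going too far may spoil the packing needed to polymerize.
5. Dilute into 10 mM HEPES at pH 7.4, aiming for a blue absorbance of 0.3 to 0.5 in 100 µL. Polymerizing one batch before dispensing keeps wells consistent.
6. Read both wavelengths before adding protein and over the next hour. Calculate the blue fraction, A640/(A640 + A540), and report its percentage drop.

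Include buffer, BSA and ligand-free controls, plus a heated sample as a red reference. Exchange your protein into the assay buffer, since pH shifts and detergents can mimic binding.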